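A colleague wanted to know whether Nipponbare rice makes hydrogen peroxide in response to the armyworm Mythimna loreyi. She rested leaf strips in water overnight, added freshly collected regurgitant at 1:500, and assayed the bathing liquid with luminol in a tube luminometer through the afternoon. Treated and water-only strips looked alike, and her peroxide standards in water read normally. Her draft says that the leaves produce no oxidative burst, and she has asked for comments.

Flat readings like these can arise because crude regurgitant suppresses luminol light, even at 1:500, enough to conceal a real burst. Standards made in water cannot reveal this, so her conclusion is premature. Further dilution would weaken the elicitor too, and heating is unlikely to remove an inhibitor that appears to be a small molecule.

She should repeat the experiment with dialyzed regurgitant. After spinning out debris, she should dialyze it unheated in 3.5 kDa tubing, for example overnight against several large changes of cold water. The liquid inside goes onto rested strips at 1:100, with the added volume multiplied by recovered volume / starting volume. She should read treated and water controls beforehand and at about one, three and five hours, convert with a standard curve, and subtract the starting values.

A tissue-free check will show whether the cleanup worked: adding 2 µM H2O2 should raise the signal about as much in the diluted preparation as in water. Her revised claim will cover only the large molecules, since small elicitors can escape during dialysis.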